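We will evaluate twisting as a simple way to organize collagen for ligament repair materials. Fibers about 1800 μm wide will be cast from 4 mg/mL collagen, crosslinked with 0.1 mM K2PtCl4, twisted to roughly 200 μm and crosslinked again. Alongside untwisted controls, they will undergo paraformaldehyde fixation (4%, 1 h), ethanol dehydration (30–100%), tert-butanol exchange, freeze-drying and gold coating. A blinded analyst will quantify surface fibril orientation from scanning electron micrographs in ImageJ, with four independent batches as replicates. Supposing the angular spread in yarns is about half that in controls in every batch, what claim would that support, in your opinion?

If this result were later to prove misleading despite blinding and consistent batches, the fault would probably lie in preparation or in what the microscope can see.

Drying is the first suspect. The dilute control and the dense yarn will shrink differently, and shrinkage can reorient fibrils. However, halving the spread would require strongly directional distortion, which crosslinking, fixation and tert-butanol freeze-drying make unlikely. Axial shrinkage is restrained little and radial collapse would tend to align the controls, reducing the contrast.

ImageJ could also score twist folds as fibrils. This could matter at low magnification, but should contribute little in small, central fields where individual fibrils are resolved.

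The likeliest error is extending the finding to the interior. Twisting shears the outside most and the axis least, so the core may be organized differently, and every batch would share that blind spot.

The result would support the claim that twisting, with its accompanying compaction, reproducibly increases the alignment of surface fibrils, roughly halving their angular spread in dried specimens. The mean angle should also be reported, since the preferred direction is probably helical. Claims about internal alignment or ligament-like strength would need sections or mechanical tests.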